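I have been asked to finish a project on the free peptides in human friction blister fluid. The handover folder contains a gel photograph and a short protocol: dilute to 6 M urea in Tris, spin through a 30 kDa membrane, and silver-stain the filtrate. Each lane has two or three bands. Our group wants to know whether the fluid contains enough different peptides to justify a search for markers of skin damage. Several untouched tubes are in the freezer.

The fluid met the membrane with only urea to free its peptides. In wound fluid, that preparation gives thin gels and shortened identification lists, so I could abandon a useful material because of its buffer. Peptides probably stay bound to large proteins or the filter, although the mechanism is unconfirmed. I also cannot assume that blister fluid behaves identically.

I will therefore divide one sample into three 100 µL portions. Each gets 300 µL of fresh 8 M urea in 10 mM Tris, pH 7.4, with either no additive, RapiGest at 0.05% final, or trifluoroacetic acid at 0.1%. They will stand for 30 minutes at room temperature before a 30-minute spin at 14,000 g through rinsed 30 kDa regenerated cellulose. I will collect a 100 µL buffer wash into each filtrate.

If an additive brings out more silver-stained bands, the old extraction was limiting. Unique peptide counts from undigested LC-MS/MS will decide which buffer I keep. For now, I will label the photograph "recovered with urea alone" and postpone the decision on markers.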